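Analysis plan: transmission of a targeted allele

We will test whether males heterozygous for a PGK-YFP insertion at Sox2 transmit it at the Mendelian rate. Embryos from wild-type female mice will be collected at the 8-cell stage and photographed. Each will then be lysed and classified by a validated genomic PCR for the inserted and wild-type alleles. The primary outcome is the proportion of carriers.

The standard analysis compares the positive fraction with one half, which misleads when positives are called by fluorescence too early. PGK reporters can follow their host's zygotic timing, appearing around the 8-cell stage at Pou5f1 but not until the blastocyst at Sox2. Our calls come from genomic DNA, which is present whether or not the cassette is expressed. No adjustment for onset is therefore needed. We will divide carriers by successfully genotyped embryos, report a 95% confidence interval, and apply a two-sided exact binomial test against 0.5.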